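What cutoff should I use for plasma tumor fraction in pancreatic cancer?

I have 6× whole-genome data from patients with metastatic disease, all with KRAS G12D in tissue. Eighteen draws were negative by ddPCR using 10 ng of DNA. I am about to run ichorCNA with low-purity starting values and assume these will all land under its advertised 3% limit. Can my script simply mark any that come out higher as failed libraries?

Plasma can test negative for a tumor's known driver and still carry a strong tumor signal across the genome. Your rule could therefore discard good libraries from patients with substantial disease.

The 3% figure is also an unreliable boundary. Plenty of datasets go below it, sometimes hitting zero despite detectable variants, but others flatten out at roughly 5% with exactly your settings.

Get your cutoff from your own material. Analyze held-out healthy samples together with patient samples you know on other grounds to be low in tumor DNA, and look at the upper end of their scores. Don't skip the patients, as they may score higher. Anything in that band cannot be quantified, while anything well beyond it deserves follow-up as possible tumor.

For those high draws, calculate the chance of sampling no mutant molecules as exp(−300 × ng × expected allele fraction). A 12% tumor fraction implies about 0.06 for a diploid heterozygous mutation, giving exp(−180) with your input. That excludes bad sampling luck, so next compare with tissue, other time points and clinical history.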